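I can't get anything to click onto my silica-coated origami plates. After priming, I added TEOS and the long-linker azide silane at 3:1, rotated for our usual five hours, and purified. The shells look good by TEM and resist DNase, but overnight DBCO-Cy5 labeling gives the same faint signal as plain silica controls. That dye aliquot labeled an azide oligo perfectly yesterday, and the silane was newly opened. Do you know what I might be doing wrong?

My best bet is that you have mostly TEOS shells with few accessible azides. TEOS can build the shell before much of a bulkier, slower silane joins in, even when TEOS is the minor ingredient, so changing your 3:1 ratio alone may not help. A long hydrophobic linker also encourages the silane to form droplets or oligomers that leave during purification. TEM and DNase protection would look fine either way.

I'd grow the TEOS shell first and purify away the leftover TEOS, then add the azide silane at 10 to 25 mol% of the original TEOS. Rotate for about three days before purifying, testing an aliquot at 16 to 24 hours, and raise the dose if labeling stays weak. Dilute the silane in ethanol just before use and add it with good mixing, keeping the final ethanol to a few percent. TEOS doesn't dominate with every silane or in every lab, so check by running your current mixture alongside for the same times and comparing labeling, watching for aggregation. If neither works, try a short propyl or PEG-linked azide silane, which should disperse better.

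The next possibility is that azides are present but buried or collapsed against the surface. Late addition helps with burial, and labeling in 20% DMSO can help expose the linkers. Try that on your existing batch first, using 20 to 50 µM DBCO-Cy5 overnight. If you can spare enough washed, dried material, FTIR helps separate these explanations: a band near 2100 cm⁻¹ means azide is there, although its absence won't exclude a small amount.

Also check that none of your buffers contains sodium azide, which consumes DBCO. Spiking your azide oligo into the particle labeling mixture after a few hours and running a gel will show whether the dye is still reactive. Look at the washed particles' absorbance too, because crowded Cy5 quenches itself. A blue pellet or strong absorbance at 600 to 650 nm with little fluorescence means the click worked and you need less dye.

If direct incorporation keeps failing, graft APTES onto the finished shells and react with NHS-PEG-azide at about pH 8 in HEPES. Wash out all Tris first, since it competes for the NHS ester.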